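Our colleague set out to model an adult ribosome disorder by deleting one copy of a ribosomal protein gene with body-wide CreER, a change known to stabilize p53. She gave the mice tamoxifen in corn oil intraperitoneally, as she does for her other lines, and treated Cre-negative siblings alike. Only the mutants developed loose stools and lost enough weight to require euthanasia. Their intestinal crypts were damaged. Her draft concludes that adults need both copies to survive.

The conclusion needs one more experiment. Her siblings show that normal mice tolerate the injections, but every mutant also received an abdominal oil bolus. If raised p53 makes the gut vulnerable to that procedure, she would see exactly this pattern even with a survivable deletion.

That can happen with E3-dead MDM2, where moving the same tamoxifen doses under the skin spares the gut and gives similar recombination. The evidence is narrow and does not establish the effect for ribosomal genes, so she should treat it as a possibility to test.

After amending her protocol, she should assign a few mutants and Cre-positive wild-type littermates to each route, holding stock, dose and schedule constant. She should weigh them daily, apply early humane endpoints, and collect intestine 5 and 10 days after dosing begins. Measuring deletion and p53 in those tissues is crucial, since weaker induction could also explain better health.

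If subcutaneously dosed mutants thrive with equal deletion, she should withdraw the lethality claim and recheck deletion at the end of follow-up. If both routes cause illness, her interpretation is stronger.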